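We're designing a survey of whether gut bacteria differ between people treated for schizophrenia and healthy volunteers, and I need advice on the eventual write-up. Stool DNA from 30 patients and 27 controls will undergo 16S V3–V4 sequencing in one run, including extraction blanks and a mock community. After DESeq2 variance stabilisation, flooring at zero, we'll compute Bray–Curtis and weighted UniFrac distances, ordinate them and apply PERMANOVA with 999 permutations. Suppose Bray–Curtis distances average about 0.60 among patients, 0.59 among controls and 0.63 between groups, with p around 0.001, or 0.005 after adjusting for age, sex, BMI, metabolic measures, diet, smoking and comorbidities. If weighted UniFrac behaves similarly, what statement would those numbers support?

DESeq2's transformation was developed for RNA-seq, where most genes are detected in most samples and size factors are well estimated. Stool tables are much sparser, so some dependence on depth can survive. Flooring removes the negative values that these distances cannot use, while the log-like scale gives less abundant taxa more weight. A false group difference would require depth or size factors to differ systematically between groups. Nothing here suggests that, with one run and the same sample type throughout, and comparing depths by group would readily confirm it.

PERMANOVA grew out of community ecology, and reading it as a shift in composition relies on reasonably similar spread within groups, particularly when group sizes differ. Patients could plausibly be more heterogeneous, but here the within-group distances are 0.60 and 0.59, and the groups are nearly balanced. Unequal spread alone would put the between-group mean near 0.595. The observed 0.63 exceeds both within-group values, which indicates displaced centres. As a rough estimate, group accounts for about 7% of the variation before adjustment, so substantial overlap is expected.

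The remaining limit is attribution. Adjustment makes the measured covariates an unlikely full explanation, but every patient is treated and the controls are not. Antipsychotics can alter gut transit and bacterial growth enough to produce a shift this small, so illness and treatment cannot be separated.

The numbers support a statement such as: “Gut bacterial community composition differed modestly between people treated for schizophrenia and healthy controls on both Bray–Curtis and weighted UniFrac distances. Within-group variability was similar, and the difference persisted after adjustment for measured demographic, metabolic, lifestyle and clinical factors (Bray–Curtis adjusted p ≈ 0.005).” The write-up should give the actual R² and note that 0.001 is the smallest p-value available from 999 permutations. It should present an association with treated schizophrenia, without claiming causation or a diagnostic signature.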